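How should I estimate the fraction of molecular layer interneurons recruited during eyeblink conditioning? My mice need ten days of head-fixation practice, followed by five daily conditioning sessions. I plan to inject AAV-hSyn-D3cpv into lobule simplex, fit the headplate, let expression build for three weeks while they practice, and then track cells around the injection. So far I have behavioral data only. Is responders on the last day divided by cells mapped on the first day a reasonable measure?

Train head fixation before injecting, and finish conditioning by day 10 after the virus, using mannitol. Otherwise your fraction may mostly measure survival. These cells are bright by days 3–4, but can become unusable around day 6, or day 12 with mannitol. After three weeks you could be counting dying cells as nonresponders.

Implant the headplate in an earlier surgery and complete the ten practice days. Give 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before the virus on day 0. Let the mice recover for three days and map cells on day 4.

Your latest start is deadline − (sessions − 1) × spacing, or 10 − 4 × 1 = day 6. Conditioning on days 5–9 leaves one spare day.

Collect stacks daily and on day 12, looking for beaded axons, swollen somata and missing cells. Compare first-day and last-day responder fractions among the same intact cells, report losses separately, and flag recordings made shortly before damage.

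Those dates are only loosely established, so pilot your batch and dose, and end two to three days before the first structural change.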